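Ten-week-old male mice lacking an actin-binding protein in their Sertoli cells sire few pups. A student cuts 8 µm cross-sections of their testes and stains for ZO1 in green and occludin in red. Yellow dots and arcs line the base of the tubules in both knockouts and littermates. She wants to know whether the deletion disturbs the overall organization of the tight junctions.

**1. What do her images establish?**

They show only that both proteins remain together near the basement membrane.

**2. Can she at least rule out gross disruption?**

She cannot. The junctional mesh parallels the tubule wall, so sections cut it edge-on. Intact and severely fragmented networks can both produce those yellow arcs.

**3. What should she do next?**

She should stain whole-mount tubules for ZO1, collect confocal stacks through the near junctional layer, and project them without the far wall. Provided that littermate tubules processed alongside show connected outlines, disconnected pieces in knockouts indicate fragmentation.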